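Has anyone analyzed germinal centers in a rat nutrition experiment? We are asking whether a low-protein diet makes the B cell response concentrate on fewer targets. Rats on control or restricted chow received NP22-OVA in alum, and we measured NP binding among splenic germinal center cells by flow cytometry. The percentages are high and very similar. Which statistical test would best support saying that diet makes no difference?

Best answer: No test can support that conclusion from this immunization. With 22 haptens per carrier, NP-specific cells probably crowd out their rivals on either diet, leaving little room for further narrowing.

Try a range of lighter conjugates in control-fed rats, starting around 3 and 9 NP per OVA. Use your validated rat germinal center gate, and stain one aliquot with NP-PE and another with fresh OVA tetramer. You need one conjugate that puts OVA ahead and another that puts NP ahead, with the trailing population well above background in each.

Then run both diets with both conjugates. Calculate OVA/NP per rat for the first and NP/OVA for the second, and report the underlying frequencies and germinal center size. Stronger dominance should raise both ratios. If restriction always favors the same target, suspect precursor differences or an antigen-specific effect.

Those starting densities come from limited day 8 mouse evidence, so your pilot must establish the switch and timing in rats. The result will describe the balance between two targets, leaving clonal diversity unmeasured.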